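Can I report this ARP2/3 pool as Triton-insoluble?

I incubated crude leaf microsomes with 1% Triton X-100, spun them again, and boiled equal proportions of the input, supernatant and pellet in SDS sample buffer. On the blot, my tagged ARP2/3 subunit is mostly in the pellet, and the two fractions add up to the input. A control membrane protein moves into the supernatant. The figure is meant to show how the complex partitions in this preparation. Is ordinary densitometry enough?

Ordinary densitometry is enough, and your reading is sound.

Trouble arises when people use this result to predict what happens during immunostaining. ARP2/3 can be lost unnoticed into the detergent washes of aldehyde-fixed leaf cells, so that application calls for MBS crosslinking before and during fixation. You collected both fractions and accounted for the input, so there is no hidden loss. Adding a crosslinker would alter the very solubility you want to measure.

1. Use a dilution series to confirm that the bands are within the linear detection range.
2. Subtract local background from the pellet band, P, and the supernatant band, S.
3. Calculate the insoluble fraction as P / (P + S). Your proportional loading makes a volume correction unnecessary.
4. Do the same for the control protein, which shows that the detergent worked.
5. Repeat with independent preparations and plot each value.

Describe the pool as resistant to 1% Triton in crude microsomes. Pelleting alone does not identify the structure that holds it there.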